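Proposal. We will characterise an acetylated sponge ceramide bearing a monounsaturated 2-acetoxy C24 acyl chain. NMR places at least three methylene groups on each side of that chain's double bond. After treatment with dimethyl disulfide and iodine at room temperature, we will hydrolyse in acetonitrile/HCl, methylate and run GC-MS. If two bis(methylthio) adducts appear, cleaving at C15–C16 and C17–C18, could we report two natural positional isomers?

Review. Two reactive treatments precede identification, so I considered whether they could create the apparent diversity. Detection chemistry can remodel its target, as when labelling turns sulfur-bridged protein pairs into single subunits, probably by cutting the bridge.

The corresponding danger in fatty chains requires an oxygen substituent on the carbon adjoining the double bond. Such allylic acetates mostly exchange acetate for a methylthio group, giving two isomeric alkenes from one compound.

Here, however, methylene groups flank the double bond, and the acetate is remote. Isolated double bonds add the reagent normally, and their adducts survive this hydrolysis. Cleavage between the sulfur-bearing carbons therefore marks each original bond. The proposed result would support both the 15-ene and the 17-ene in the ceramide, and I recommend proceeding without changes.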